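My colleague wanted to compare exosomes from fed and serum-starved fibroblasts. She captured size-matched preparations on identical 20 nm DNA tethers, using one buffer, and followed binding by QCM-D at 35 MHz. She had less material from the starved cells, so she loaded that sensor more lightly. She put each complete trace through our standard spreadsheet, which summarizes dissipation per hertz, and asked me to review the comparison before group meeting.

Refit both binding curves to ΔD = a|Δf|^0.85 and compare a. After zeroing just before capture and confirming that both log-log slopes lie near 0.85, average ln ΔD − 0.85 ln |Δf| over binned points above the noise, then exponentiate.

The spreadsheet confuses loading with exosome properties. For tethered vesicles, frequency tracks coverage while dissipation grows more slowly, so the lighter load inflates the starved sample's dissipation per hertz by roughly a tenth per halving. Extrapolating to zero cannot rescue it, because the ratio keeps climbing as far down as she can measure.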